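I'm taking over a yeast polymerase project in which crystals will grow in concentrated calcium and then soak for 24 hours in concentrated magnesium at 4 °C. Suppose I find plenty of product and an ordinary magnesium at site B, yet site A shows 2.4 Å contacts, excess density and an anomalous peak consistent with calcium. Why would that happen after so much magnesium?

Calcium can remain site A's main occupant despite product formation and full magnesium at B. That is known only from occupancy refinement of one human polymerase lambda crystal form, so my yeast enzyme needs its own evidence. The reason is unsettled. Calcium might leave slowly, or the site might exchange freely and preferentially recapture leftover calcium.

I'll treat A separately, comparing magnesium, sodium and calcium/magnesium fits by density, B-factors and loosely restrained distances. Given the signals supposed here, I'll include calcium, refine its share and claim no cause.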